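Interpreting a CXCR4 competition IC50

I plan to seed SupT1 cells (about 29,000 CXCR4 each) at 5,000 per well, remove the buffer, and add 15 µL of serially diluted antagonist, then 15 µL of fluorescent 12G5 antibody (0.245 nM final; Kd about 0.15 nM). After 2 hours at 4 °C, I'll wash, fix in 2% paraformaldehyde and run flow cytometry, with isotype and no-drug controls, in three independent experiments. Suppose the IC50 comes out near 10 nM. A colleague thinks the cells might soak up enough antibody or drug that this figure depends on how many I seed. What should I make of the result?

You can take 10 nM as the antagonist's IC50 under these conditions, and modest changes in cell number should not move it measurably.

Your colleague's concern would apply if the receptor concentration approached that of the antibody or drug. Here, 5,000 cells with 29,000 receptors each supply about 1.5 × 10^8 sites, which in 30 µL is roughly 8 pM. The antibody is at 245 pM, about thirty times higher. With its Kd of 0.15 nM, it would occupy around 60% of the sites at equilibrium, removing about 5 pM, or 2% of what you added. The drug at 10 nM is in more than thousandfold excess, so even filling every receptor would consume under 0.1% of it. Doubling the cells would still deplete the antibody by only about 4%, well within ordinary assay variation.

Report the IC50 with the antibody concentration and the spread across your three experiments. For competitive binding at equilibrium, Cheng-Prusoff gives a Ki of 10/(1 + 0.245/0.15), or about 3.8 nM.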